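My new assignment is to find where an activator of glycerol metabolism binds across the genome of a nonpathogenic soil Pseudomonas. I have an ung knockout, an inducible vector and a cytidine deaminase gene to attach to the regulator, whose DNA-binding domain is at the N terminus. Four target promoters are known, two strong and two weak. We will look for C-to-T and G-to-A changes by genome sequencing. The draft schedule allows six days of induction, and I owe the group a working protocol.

The six days are what I most need to change. It sounds reasonable that permanent edits should pile up, but sequencing measures their share of a competing population. A cell with a useful promoter mark may also carry mutations that slow it down. That is the likely, though unproven, reason why editing can top out at about one day and then slide at every target while inducer is still present. I need to find that turning point for our strain.

First, I will put the deaminase on the C terminus, away from the DNA-binding domain. I want a highly active enzyme and a short linker, since the wrong orientation or a long linker can cost me the signal.

Second, I will induce three independent cultures at an OD600 of around 1.0 and dilute them fivefold with fresh inducer every 12 hours. That allows about 2.3 generations per passage to fix edits, although even this little growth can let edited cells fall behind.

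Third, I will freeze pellets at 0, 12, 24, 36, 48 and 72 hours and run Sanger reads on all four promoters, following the most edited position in each. The pellets at the top of those curves go forward. Should the pilot prove impossible, I will take 24 hours, knowing that this figure may not carry over to our host and enzyme. I will not rebuild the plasmid just because all four signals sag later.

Fourth, I will get roughly 100-fold genome coverage and accept only changes present in all three cultures. Anything in the parent, empty-vector or deaminase-only samples gets removed, and sites that turn up with unrelated regulators are suspect.

Finally, I will look for a motif in the 100 bases flanking each side of the promoter edits and test new candidates by gel shift. My report will explain that heavier editing does not mean tighter binding, and that unedited promoters may still be bound.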